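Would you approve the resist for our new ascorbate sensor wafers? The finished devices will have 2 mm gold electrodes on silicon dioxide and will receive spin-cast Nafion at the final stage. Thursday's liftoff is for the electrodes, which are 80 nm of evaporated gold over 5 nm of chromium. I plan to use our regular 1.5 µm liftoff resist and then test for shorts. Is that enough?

Ordering very thick resist because the device contains Nafion would add work to the wrong step. A 15–20 µm layer helps, going by hands-on experience alone, when spin-cast Nafion is itself being lifted off. On Thursday you are lifting off 85 nm of evaporated metal, for which your resist is amply tall. Pattern it normally, evaporate the chromium and gold, soak off the resist, and check the edges and electrical isolation. Keep your regular 1.5 µm process.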